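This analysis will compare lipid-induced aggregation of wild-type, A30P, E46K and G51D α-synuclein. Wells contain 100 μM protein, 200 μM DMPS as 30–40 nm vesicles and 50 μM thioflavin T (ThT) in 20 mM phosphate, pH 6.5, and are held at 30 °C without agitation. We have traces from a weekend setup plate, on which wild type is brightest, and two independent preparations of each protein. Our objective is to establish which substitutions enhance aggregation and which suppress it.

Observation time will affect our conclusion more than any other choice. Slow variants can remain flat, or pause between rises, for 200–300 h before reaching at least 50 times the wild-type signal. The weekend order could therefore be backward.

1. We will schedule 600 h of readings at 20-minute intervals and follow every protein for a minimum of 400 h. Plates will be nonbinding and foil-sealed, with 0.01% sodium azide in each well.

2. Gain will be fixed with the wild-type plateau below 1% of the detector's range, so that saturation does not masquerade as completion.

3. We will record circular dichroism at time zero and reserve wells for circular dichroism and electron microscopy at 200, 400 and 600 h. This includes wild type, whose fibrils can thicken and gain β-sheet without any change in ThT.

4. From 400 h, readings may end only if all variants have risen and flattened. In each well, the 12 h medians over the preceding 100 h must span less than 5% of the total rise. Any new rise restarts that clock. At 600 h, we will extend the run or label unresolved wells as still rising or not detected.

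5. We will inspect individual traces on linear and logarithmic axes, tabulate the midpoint and height of every transition, and rank the proteins at 24, 100, 200 and 400 h and at the final reading.

6. A late rise will be accepted if it recurs in the second preparation with increased β-sheet signal near 218 nm and visible fibrils. None will be discarded as an artifact before these checks. Ordering E46K and G51D will require replication.

7. Yield will be determined from remaining soluble protein, because fluorescence can greatly exaggerate differences in fibril amount.

The stopping rule is unvalidated and the timings derive from one laboratory, so we will not claim that any reaction is complete.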